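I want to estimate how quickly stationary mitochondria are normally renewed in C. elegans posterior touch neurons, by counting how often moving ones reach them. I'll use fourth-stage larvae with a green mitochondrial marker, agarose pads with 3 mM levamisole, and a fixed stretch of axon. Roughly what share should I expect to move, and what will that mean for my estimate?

Your preparation exposes the working cell to a chemical before you have seen what it does unexposed. Whenever that happens, the baseline may already have shifted, however clean the recording looks. Electrophysiologists face this when pipettes detect too few connections in brain slices, possibly because solution spilled on approach suppresses transmission.

Your mounting solution likewise gets there before the first frame. With levamisole, moving mitochondria meet stationary ones more often, so you may conclude that renewal is faster than it is.

Expect about two fifths to move, roughly double the share under a drug-free microfluidic membrane. The doubling occurs even when the drug is given within that device, for unknown reasons. Anterograde speed meanwhile falls by about a quarter, so you cannot simply halve everything. Count encounters in worms held by the membrane without drug, and report moving fraction and speed separately. Keep any levamisole movies out of the renewal estimate.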